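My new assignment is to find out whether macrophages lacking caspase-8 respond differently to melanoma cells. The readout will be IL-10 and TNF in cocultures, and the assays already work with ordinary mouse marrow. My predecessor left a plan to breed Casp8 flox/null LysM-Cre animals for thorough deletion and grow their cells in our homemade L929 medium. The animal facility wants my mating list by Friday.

I need knockouts that survive differentiation. That plan may remove caspase-8 in one early excision, killing progenitors and leaving me escapers. Two floxed copies might buy enough time, so I will breed flox/flox LysM-Cre donors and swap L929 medium for 100 ng/mL recombinant M-CSF. That should spare me necrostatin-1 or a Ripk3 cross, which could hide cytokine differences. The mechanism is conjecture and not every lab succeeds, so I will count a pilot batch and confirm its deletion by PCR and immunoblot before adding tumor cells.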